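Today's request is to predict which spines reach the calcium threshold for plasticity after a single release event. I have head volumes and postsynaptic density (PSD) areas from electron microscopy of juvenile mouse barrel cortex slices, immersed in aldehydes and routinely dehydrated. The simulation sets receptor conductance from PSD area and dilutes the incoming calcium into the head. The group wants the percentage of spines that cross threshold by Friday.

Before simulating, I will multiply head volumes by 1.81 and diameters by 1.22, leaving PSDs alone. This preparation can contract heads without changing PSDs, so raw geometry could exaggerate calcium rises about 1.8-fold and push too many spines over threshold. Expanding everything would instead overstate conductances by half.

The factors are provisional, and findings vary between labs. I will request matched fixed and high-pressure-frozen samples to calibrate heads and PSDs independently. Meanwhile, Friday's report will show the percentage with and without correction.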